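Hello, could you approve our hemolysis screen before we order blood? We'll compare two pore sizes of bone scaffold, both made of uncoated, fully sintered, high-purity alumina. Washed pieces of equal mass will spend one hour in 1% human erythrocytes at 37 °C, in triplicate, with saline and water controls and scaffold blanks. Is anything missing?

A brief assay on a ceramic implant made me pause, since stopping early can make a gradual effect look like no effect. Calcium magnesium silicate scaffolds can appear equally harmless after an hour, then cause considerable and quite different lysis overnight. That is probably because they keep releasing ions and shifting the pH.

Such a delayed rise needs a material that goes on changing its surroundings. Sintered alumina is essentially insoluble and inert in saline, and yours has no coating to degrade. You are testing contact with a stable surface, which is what the standard assay is meant for.

Go ahead and order the blood. Clear the supernatants, subtract the blanks, and scale the readings between your two controls. Report the one-hour values against the conventional limits, with below 2% counting as non-hemolytic and above 5% as hemolytic.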